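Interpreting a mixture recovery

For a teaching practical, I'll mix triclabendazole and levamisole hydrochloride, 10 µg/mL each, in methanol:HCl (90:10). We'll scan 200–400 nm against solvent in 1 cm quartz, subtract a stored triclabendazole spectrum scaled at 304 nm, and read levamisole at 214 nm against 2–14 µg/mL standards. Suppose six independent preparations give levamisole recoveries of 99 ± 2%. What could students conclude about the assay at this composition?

Students could conclude that the assay measures levamisole accurately, with repeatability of about 2%, when both drugs are present at 10 µg/mL in this solvent. Taking ± 2% as the standard deviation, six preparations give a 95% confidence interval for the mean of roughly 97–101%, so there is no detectable bias. The mean corresponds to 9.9 µg/mL, comfortably within the calibration range.

The method works because absorbances add. Levamisole absorbs negligibly at 304 nm, so that reading reports triclabendazole alone. Scaling the stored spectrum to match it predicts the triclabendazole contribution at 214 nm, and subtraction leaves the absorbance due to levamisole.

It is reasonable to wonder about working at 214 nm, where methanol begins to absorb and both drugs absorb strongly. However, the solvent reference removes the background, and the recovery itself tests what remains. Appreciable stray light would pull the result low, a badly scaled subtraction would shift it, and too little transmitted light would increase the scatter. Recoveries of 99 ± 2% leave little room for any of these to matter here.

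Because the preparations are independent, the spread includes making up the solutions as well as reading and subtracting the spectra. A suitable statement for their reports would be that spectral subtraction recovered levamisole hydrochloride quantitatively from a 1:1 mixture at 10 µg/mL each, with no detectable residual interference from triclabendazole.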